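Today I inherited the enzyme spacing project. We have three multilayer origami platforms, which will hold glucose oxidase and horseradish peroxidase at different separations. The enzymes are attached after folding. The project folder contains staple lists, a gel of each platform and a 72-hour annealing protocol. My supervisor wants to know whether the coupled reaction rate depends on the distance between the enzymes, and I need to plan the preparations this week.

Folding shows up in scattered light, because a scaffold roughly doubles in mass while free staples barely register. I can use that to see how much of those 72 hours I need. It may be only one to four, possibly above 60 °C. The remainder could be sticking platforms together, which would give my enzymes unintended neighbours and blur the distances I am comparing.

For each platform, I will set both fluorometer wavelengths to 350 nm, denature at 67 °C and record for half an hour at each degree on the way down. Large rises will mark its window. Steps that flatten quickly get 10–30 minutes, and those still rising get about an hour. Each preparation will then have 15 minutes at 67 °C, its own window and a fast drop to 4 °C, with no lingering below the window.

The evidence for this is only qualitative, and scattering cannot separate monomers from aggregates. I will compare gels with the old protocol's and image the extracted monomers before attaching any enzyme.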